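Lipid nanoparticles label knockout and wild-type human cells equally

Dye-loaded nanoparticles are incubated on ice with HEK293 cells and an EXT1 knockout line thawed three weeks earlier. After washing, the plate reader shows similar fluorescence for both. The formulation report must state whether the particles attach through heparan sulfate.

The knockout control may have failed. Any cells still making heparan sulfate can overrun a culture within weeks, even at low passage, and a whole-well reading conceals them. The frequency of this problem is not established.

On the day you measure binding, stain both lines for heparan sulfate with 10E4 and compare live-cell flow histograms with secondary-only controls. If some knockout cells stain, subclone at 0.5–1 cell per well and repeat with negative and positive clones. Report equal binding as inconclusive until the knockout is uniformly negative and the wild type positive.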